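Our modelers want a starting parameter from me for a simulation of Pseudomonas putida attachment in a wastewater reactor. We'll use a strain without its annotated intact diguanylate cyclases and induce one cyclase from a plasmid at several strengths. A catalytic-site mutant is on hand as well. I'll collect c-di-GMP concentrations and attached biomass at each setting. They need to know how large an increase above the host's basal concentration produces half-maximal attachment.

The parameter is the concentration at half-maximal attachment minus the basal concentration, so any baseline error goes straight into the model. Taking the mutant as basal could make the required increase look too large. In cultured Shigella flexneri whose intact cyclases are gone, empty vector leaves c-di-GMP close to wild type, but a plasmid-expressed dead cyclase leaves none detectable. Results aren't uniform across labs, and this isn't established for P. putida, so I need a direct comparison.

At every inducer setting, I'll grow the host with empty vector, mutant and active cyclase, plus wild type with empty vector. I'll match medium and sampling stage, and measure both nucleotide and attachment in all four. Inactive protein could alter attachment too.

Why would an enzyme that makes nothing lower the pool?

The cause is unknown. Even the depth of the fall is unknown, because it rests on nondetects from one assay. Pseudogenes with surviving catalytic domains might supply the pool that remains, but their catalysis is unproven, and that wouldn't by itself explain the fall. I have no grounds for putting a mechanism or a correction factor into the model.

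For both readouts, I'll use active versus empty for the net response, mutant versus empty for the response to inactive protein, and active versus mutant for dependence on catalysis. I'll determine the detection limit, pass on nondetects as upper bounds, and check the nucleotide pattern with a riboswitch reporter. Then I'll plot attachment against measured concentration for the active series and read off the halfway point.

If the controls agree above the limit, I can subtract either. If both lie below it, their comparison stays open, and I'll supply a range that allows a basal value anywhere from zero to the limit. If they differ, the modelers get both values, and I subtract the empty-vector one.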